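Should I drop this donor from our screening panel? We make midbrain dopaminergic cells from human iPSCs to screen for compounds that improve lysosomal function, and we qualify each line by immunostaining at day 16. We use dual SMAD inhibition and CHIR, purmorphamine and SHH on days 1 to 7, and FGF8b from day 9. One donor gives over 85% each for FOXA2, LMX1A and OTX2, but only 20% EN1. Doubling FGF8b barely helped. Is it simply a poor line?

Rejecting the donor now could blame the line for a shortfall caused by your feeding schedule. FOXA2, LMX1A and OTX2 become widespread before midbrain identity is complete. Keeping purmorphamine beyond the first week can raise the EN1-positive fraction markedly while those three percentages hardly move, so they cannot tell you when to stop it.

Split the line into two arms. Give one your current schedule and the other 2 µM purmorphamine from day 1 through day 16. Keep SHH, CHIR, FGF8b and plating density identical, fix both on day 16, and repeat in at least three independent differentiations.

Count EN1/LMX1A double-positive cells as a fraction of all nuclei, and adopt whichever schedule consistently scores higher while preserving FOXA2 and OTX2. Anterior hindbrain also expresses EN1, so confirm that the positive cells carry OTX2 and that GBX2 and KROX20 stay low.

Evidence for the duration effect is limited, which is why your own comparison matters. If EN1 remains scarce in both arms, retitrate CHIR for this donor before giving up on it.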